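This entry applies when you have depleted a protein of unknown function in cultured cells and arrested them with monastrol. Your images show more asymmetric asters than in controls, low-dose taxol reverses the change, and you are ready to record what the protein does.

1. Record "involved in spindle microtubule dynamics, direction undetermined". Losing either an assembly promoter or an inhibitor can produce this rescued phenotype.
2. Measure spindle regrowth after cold treatment, including time zero to reveal remnants. Slower recovery suggests a promoter.
3. Test purified protein for tubulin polymerisation and cold stabilisation, because cellular effects may be indirect.
4. Assign a role only when steps 2 and 3 agree, since aster shape cannot decide.
5. Check mitotic EB3 speeds before claiming faster growth. Evidence for this caution is limited and labs disagree, so your cells may differ.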